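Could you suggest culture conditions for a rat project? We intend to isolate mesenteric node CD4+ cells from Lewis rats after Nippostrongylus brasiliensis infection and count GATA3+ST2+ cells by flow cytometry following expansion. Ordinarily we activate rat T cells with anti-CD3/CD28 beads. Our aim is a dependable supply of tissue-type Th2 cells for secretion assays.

Test the beads before committing. In C57BL/6 mice primed by Heligmosomoides polygyrus, IL-2 plus IL-33 generates ST2+ Th2 cells, and plate-bound anti-CD3 with soluble anti-CD28 cuts their frequency and number. Rats and beads may behave differently.

Split cells from at least three rats among human IL-2 alone (100 U/mL), IL-2 plus IL-33 (25 ng/mL), and both cytokines plus beads. Replenish medium and cytokines throughout. Count live GATA3+ST2+FOXP3− cells on day five. Should nothing outperform IL-2 alone, troubleshoot priming, IL-33 activity and staining. Otherwise, abandon the beads if number drops, or if frequency drops and you need purity. If neither drops, keep them.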